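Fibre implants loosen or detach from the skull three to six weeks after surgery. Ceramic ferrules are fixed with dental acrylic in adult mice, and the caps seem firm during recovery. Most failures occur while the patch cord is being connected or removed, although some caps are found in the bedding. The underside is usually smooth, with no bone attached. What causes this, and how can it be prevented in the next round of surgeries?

The cement is most likely failing to bond to the skull. Ordinary dental acrylic grips mainly by mechanical interlocking, and a smooth underside suggests that it had little to hold. Residual periosteum or moisture weakens the contact further, tissue grows underneath over several weeks, and the patch cord supplies the final tug. The best fix is a base layer of adhesive cement, such as C&B Metabond or Super-Bond, on clean, dry bone.

Expose a generous area of skull and scrape away all the periosteum. Swab briefly with 3% hydrogen peroxide, rinse with saline, stop any bleeding and let the bone dry until matt. Score a shallow crosshatch with a scalpel, apply the kit's dentine etchant for about 10 to 30 seconds, then rinse and dry again. Mix the cement in a chilled dish and spread it over the exposed bone and around the ferrule base, keeping it off skin and muscle. Allow five to ten minutes before releasing the holder, then build a low acrylic cap, leaving 4 to 5 mm of ferrule clear. Seal the skin edges with tissue adhesive.

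Roughen the lower ferrule beforehand so that it holds too. If adhesive cement is unavailable, or caps still loosen, add two small anchor screws in separate skull plates, without piercing the dura.

When connecting, hold the cap itself so that the force goes into your fingers, and ease the sleeve on and off with a slight twist. Try sleeves on a spare ferrule first and discard tight ones. Check that the rotary joint turns freely, and remove low hoppers or narrow shelters that could catch an implant, which may explain the caps in the bedding.

Inspect the skull after any further failure. A glistening membrane indicates tissue regrowth, whereas pus or soft bone suggests infection and a need to review asepsis. Any mouse that loses its cap needs prompt veterinary assessment or euthanasia under your protocol.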